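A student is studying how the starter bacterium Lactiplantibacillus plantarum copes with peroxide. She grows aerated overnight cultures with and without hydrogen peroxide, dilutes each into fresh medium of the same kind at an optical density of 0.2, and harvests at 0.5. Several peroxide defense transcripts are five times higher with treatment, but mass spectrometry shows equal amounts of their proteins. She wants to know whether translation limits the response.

**1. Why can't she conclude that translation is blocked?**

Transcripts turn over in minutes, while stable proteins persist until growth dilutes them. Her inherited biomass fraction is f = 0.2/0.5 = 0.4, so much of the protein was made overnight.

**2. How could the untreated cells have extra defense protein, given the matched media?**

Their overnight culture may generate its own peroxide, while the treated one may clear the dose and relax. This requires no general stress signature. The expected protein ratio is [fT + (1 − f)r]/[fC + (1 − f)], where r is the mRNA ratio, and T and C are treated and control inoculum levels relative to steadily growing controls. Supposing T = 1 and C = 7, fivefold induction gives exactly 1.

**3. What should she do next?**

She should measure these proteins in each inoculum, then resample after about eight exponential doublings. Inheritance is only a hypothesis until checked. Regulation becomes likelier if the gap persists, the inocula cannot explain it, or the proteins are short-lived.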